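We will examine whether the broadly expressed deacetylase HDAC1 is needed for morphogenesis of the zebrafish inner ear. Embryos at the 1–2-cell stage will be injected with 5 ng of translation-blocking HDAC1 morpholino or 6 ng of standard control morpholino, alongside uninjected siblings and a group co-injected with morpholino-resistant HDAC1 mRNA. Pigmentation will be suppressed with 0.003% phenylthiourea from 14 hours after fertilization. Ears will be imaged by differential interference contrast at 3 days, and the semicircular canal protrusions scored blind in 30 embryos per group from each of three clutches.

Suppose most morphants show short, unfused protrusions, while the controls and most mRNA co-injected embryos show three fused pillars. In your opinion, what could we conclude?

My first thought is whether these ears could just be young for their age. Canal protrusions normally appear at roughly 44 to 48 hours, the anterior and posterior ones fuse over the following half day or so, and the ventral pillar is complete by about 72 hours. A lag of a few hours, which injection can cause, might leave the last pillar unfinished. To leave all the protrusions short and unfused, it would have to approach a full day. The control morpholino embryos received more oligonucleotide and finished on time, so injection alone cannot explain that. HDAC1 loss could itself slow development, but that would be a real consequence of knockdown, and staging landmarks and another look at 4 days would help separate slow formation from arrest.

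Next I wonder about off-target toxicity. The rescued embryos carry the same morpholino, and resistant mRNA should not soak it up, so unintended targets would still be affected in them. Since most form three pillars, those targets are unlikely to account for much of the defect.

I also notice that phenylthiourea starts fairly early, and it has effects beyond pigment. However, every group receives it, and three of them build normal pillars. It would have to turn an otherwise harmless knockdown into a severe defect, which seems unlikely at this standard concentration.

I would therefore conclude that HDAC1 is needed for normal outgrowth and fusion of the semicircular canal protrusions by 3 days, with the rescue tying the defect to HDAC1 loss. Because both knockdown and rescue act throughout the embryo, I would leave open whether HDAC1 acts within the otic epithelium or through other tissues, which cellular process fails, and whether the block is permanent.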